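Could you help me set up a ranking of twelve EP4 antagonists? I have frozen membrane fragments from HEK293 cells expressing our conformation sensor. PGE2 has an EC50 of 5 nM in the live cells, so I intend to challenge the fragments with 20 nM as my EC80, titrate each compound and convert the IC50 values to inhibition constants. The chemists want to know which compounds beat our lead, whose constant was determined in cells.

Your 20 nM challenge comes from live cells, but you will use it on fragments. EP4 can lose affinity when cells are broken, even with a direct sensor and identical buffer. Budget for an EC50 of 50 to 150 nM. Your intended EC80 would then give only about 10 to 30% of maximum, leaving little signal to inhibit. Reports from different labs are mixed, so establish the shift in your own material first.

1. Test PGE2 at 1.5, 5, 15, 50, 150, 500, 1,500 and 5,000 nM in fragments and intact cells together.
2. Inspect raw amplitudes, confirm both plateaus and fit each EC50 separately.
3. Set the challenge, A, to four times the fragment EC50, which gives 80% for a Hill slope of one.
4. For competitive antagonists at equilibrium, calculate Ki = IC50/(1 + A/EC50), using the fragment EC50.
5. Include your lead on the same plates. Antagonist affinity can also weaken roughly tenfold, so comparison with its cellular constant could make you discard better compounds. Label every constant with its preparation.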